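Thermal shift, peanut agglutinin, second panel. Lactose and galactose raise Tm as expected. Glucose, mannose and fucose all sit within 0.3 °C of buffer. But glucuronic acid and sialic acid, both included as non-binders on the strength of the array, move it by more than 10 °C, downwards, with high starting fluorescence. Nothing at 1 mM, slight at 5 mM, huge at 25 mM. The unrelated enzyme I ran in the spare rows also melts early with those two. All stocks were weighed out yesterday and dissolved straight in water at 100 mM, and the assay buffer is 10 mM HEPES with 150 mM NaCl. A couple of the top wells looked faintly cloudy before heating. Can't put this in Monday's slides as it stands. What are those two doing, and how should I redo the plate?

They are almost certainly acidifying the wells. As free acids, glucuronic acid (pKa about 3.2) and sialic acid (about 2.6) overwhelm 10 mM HEPES, and 25 mM could take it to around pH 3. That explains the dose threshold, the unrelated enzyme, and the fluorescence and cloudiness from protein unfolding before heating. To confirm, spot a mock 25 mM well on pH paper.

For the new plate:

1. Remake both stocks, bringing them to assay pH with roughly one equivalent of NaOH before making up to volume. Add the last portion slowly, as they overshoot easily. Sodium glucuronate is a convenient alternative.
2. Use 50 to 100 mM HEPES throughout, and check the pH at the top sugar concentration.
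3. Repeat 1, 5 and 25 mM in triplicate, with lactose, glucose, the unrelated enzyme and protein-free wells.
4. Include an extra 25 mM NaCl as a salt control, plus your original buffer adjusted with HCl to the mock well's pH, which should reproduce the drop.

Both neutralised sugars should sit close to buffer. If a shift persists, compare it with the salt control and try another lot.

The rerun takes an afternoon. If you can't fit it in before Monday, show the five neutral sugars, which remain valid, and mark these two as being repeated with pH correction.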